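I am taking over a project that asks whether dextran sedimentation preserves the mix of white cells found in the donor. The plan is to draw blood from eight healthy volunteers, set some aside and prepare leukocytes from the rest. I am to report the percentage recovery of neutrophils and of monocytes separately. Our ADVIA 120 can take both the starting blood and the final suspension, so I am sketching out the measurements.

Simply comparing the two printouts would exaggerate neutrophil loss and monocyte recovery. After dextran, human neutrophils read lower in the peroxidase channel, and some are scored as monocytes. I would be reporting a change of label as a change in the cell mixture. They may be shedding myeloperoxidase, but I do not have to settle the cause to get my answer.

The starting blood is straightforward. It will be fresh and unprocessed, so I can use its automated differential. For the suspension I will accept only the total leukocyte count, which does not care which of those gates a cell occupies.

The final proportions must come from something independent of peroxidase. I will cytospin each suspension, stain it by Pappenheim's method and identify at least several hundred cells, extending the count because monocytes are sparse. No standard correction can replace this, as the misread share is uncertain.

For each type, cells recovered equals slide fraction times total concentration times suspension volume. I will report that as a percentage of the number in the blood I processed.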